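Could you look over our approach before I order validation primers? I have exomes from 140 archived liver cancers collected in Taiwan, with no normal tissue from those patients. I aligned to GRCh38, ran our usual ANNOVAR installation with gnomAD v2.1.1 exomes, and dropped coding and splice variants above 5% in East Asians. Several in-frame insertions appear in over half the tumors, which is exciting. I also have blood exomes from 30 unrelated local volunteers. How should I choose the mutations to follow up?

Reannotate with the current gnomAD release before you order anything. A 5% cutoff feels safe because common frequencies are estimated precisely, but that holds only for alleles the resource contains. An insertion carried by most of your population can be missing altogether, perhaps through liftover or differences in indel calling, and it will then look like a recurrent cancer mutation.

1. Normalize the calls and attach current East Asian frequencies. Leave unmatched entries as missing, and never convert them to zero.
2. Drop a variant if it exceeds 5% in any of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Taiwanese panel. Expect current exomes to do most of the work and the others to add several percent. A local panel alone could miss half or more.
3. Run the same calls against both exome releases and calculate 100 × (new removed − old removed) / old removed. Going from v2.1.1 to v4.0 can remove about a quarter more, although that estimate has a narrow basis and may shift with ancestry, build and quality filters. Break your gain down by variant type and by whether the old entry was missing or below 5%.
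4. Look up highly recurrent survivors and your shortlist in a further local resource, if you can obtain one.
5. Check what you discarded. Where a variant is common only in gnomAD exomes, read its quality flags and allele number, since it could be an artifact. Process your volunteers identically and compare which variants count as common. Pooling databases can cost real mutations, so review removals if sensitivity matters.
6. For each candidate, divide the number of carriers with a variant allele fraction of 40–60% by the total number of carriers. Flag it as possibly germline if the result exceeds one half.

Even unflagged candidates need matched normal tissue before you can call them confirmed somatic mutations.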